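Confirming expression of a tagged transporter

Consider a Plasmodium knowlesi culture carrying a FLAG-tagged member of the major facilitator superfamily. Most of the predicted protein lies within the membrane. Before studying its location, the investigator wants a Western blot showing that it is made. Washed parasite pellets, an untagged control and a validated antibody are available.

Most workers would first replace boiling with incubation at 37°C. Yet even this warmth can abolish detection of an extremely hydrophobic protein, although other transporters tolerate it. The initial blot should therefore include material that has never been warmed. Treat the pellet with DNase I, add Laemmli buffer, and incubate separate aliquots at room temperature and 37°C for about 45 minutes. Compare equal loads against the control, exposing generously, and keep the better condition. The effect is sparsely documented, but absence should never be reported until room temperature has been tried.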